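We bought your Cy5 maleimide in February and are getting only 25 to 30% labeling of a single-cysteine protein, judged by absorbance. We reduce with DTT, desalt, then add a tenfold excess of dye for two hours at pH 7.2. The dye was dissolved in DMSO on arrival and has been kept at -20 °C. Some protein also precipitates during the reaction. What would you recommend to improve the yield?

I'd start with fresh dye. DMSO absorbs water each time it is opened, and maleimides hydrolyze in it even at -20 °C, with no change in color. Dissolve dry dye in anhydrous DMSO just before use, and store the remainder as dry, desiccated single-use portions.

The next suspect is DTT carryover, since even 1% of a 10 mM solution can consume much of your dye. Desalt twice, or reduce with a tenfold molar excess of TCEP for 30 minutes and desalt, as TCEP also interferes. Label immediately in degassed buffer with 1 mM EDTA to limit reoxidation. Your pH is fine. Use about 50 µM protein and a five- to tenfold dye excess for two hours at room temperature, then quench with DTT and remove the free dye.

The precipitate may also be costing you yield. If the pellet is strongly blue, labeled protein is probably dropping out. Keep DMSO below 5%, add the dye slowly with mixing, and try 20 µM protein with 10% glycerol overnight at 4 °C. If your dye is the nonsulfonated form, switching to sulfo-Cy5 maleimide is often the best cure. A DMSO-only control will show whether the solvent is responsible.

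To separate these causes in an afternoon, label small samples with old and fresh dye, and run Ellman's assay on the desalted protein and on a protein-free blank put through the same reduction and desalting. Improvement with fresh dye implicates the stock, and signal in the blank means DTT carryover. Well under one thiol per protein indicates an oxidized or buried cysteine. If it reacts only with denaturant present, it is buried, and moving it to an exposed loop is the best fallback.

Finally, spin samples before reading absorbance and subtract about 5% of the dye's peak absorbance from A280, because scatter and dye both inflate the apparent protein concentration. With an accessible cysteine, 70 to 90% labeling is a reasonable target.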